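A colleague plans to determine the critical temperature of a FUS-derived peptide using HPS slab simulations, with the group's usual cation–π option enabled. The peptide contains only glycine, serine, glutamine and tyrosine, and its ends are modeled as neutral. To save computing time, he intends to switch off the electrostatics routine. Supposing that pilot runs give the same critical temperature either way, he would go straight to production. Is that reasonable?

Yes, his plan is sound. The same reading deserves attention in full-length FUS simulated with HPS plus cation–π attraction. That protein has many charged residues and its real condensates dissolve at intermediate salt, yet the model's critical temperature does not detectably change when the Coulomb term is dropped. Salt simulations of that system start from a reference with the term quadrupled.

This peptide, however, has no charged beads. Each Coulomb pair energy is proportional to the product of two charges, so every one is exactly zero in every configuration. Turning the routine off leaves the potential energy identical, and matching critical temperatures are just what he should get. Any difference between the pilots would be sampling noise. Multiplying the term by four would still give zero.

He needs only the ordinary precautions of equilibrating the slabs, measuring both coexisting densities at several temperatures and estimating errors from independent runs. He should switch the routine off and proceed to production with the other parameters as they are.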